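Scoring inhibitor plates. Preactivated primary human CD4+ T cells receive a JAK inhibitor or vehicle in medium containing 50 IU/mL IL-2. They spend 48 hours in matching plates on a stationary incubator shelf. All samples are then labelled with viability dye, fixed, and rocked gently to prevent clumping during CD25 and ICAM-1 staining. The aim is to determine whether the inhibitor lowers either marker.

Blaming weaker staining on the rocker would wrongly dismiss an inhibitor effect. Days of agitation can lower both markers on living, activated CD4+ cells despite IL-2, although findings vary and anyone shaking cultures should check their own. These cells move only after fixation.

1. Gate single cells that excluded the viability dye, because dead cells bind antibody nonspecifically.
2. Calculate log2(inhibitor/vehicle) from median intensities within each donor, because donors differ in baseline.
3. Read consistently negative values as inhibition. No agitation control is needed, since every culture grew at rest.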